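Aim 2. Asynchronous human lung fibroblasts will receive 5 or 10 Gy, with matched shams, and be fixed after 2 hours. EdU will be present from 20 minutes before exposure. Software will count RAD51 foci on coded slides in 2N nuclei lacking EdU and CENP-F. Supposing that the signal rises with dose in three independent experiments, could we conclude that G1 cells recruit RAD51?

Reviewer's comment: Scoring bias would ordinarily be my first query, but automated counts on coded slides answer it. However, these gates describe cells at the end of the experiment, while the claim concerns its beginning. A group defined afterwards can include newcomers that acquired the trait elsewhere.

The newcomers here would be daughters of cells irradiated in G2 or mitosis. Their mothers finished replication before the EdU arrived, so they pass every gate. Inherited damage could also rise with dose and recur in every replicate. Limited evidence suggests that it may explain the whole apparent G1 response, even 2 hours after 10 Gy.

As written, you could conclude only that the positive cells were in G1 at fixation. To say more, run sham and irradiated sets with vehicle or 50 ng/mL nocodazole, from 1 hour before exposure until fixation, and compare sham-subtracted responses. Provided that S/G2 cells still form foci in the drug, a vanished G1 signal probably came through division, while a persistent one supports recruitment within G1.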